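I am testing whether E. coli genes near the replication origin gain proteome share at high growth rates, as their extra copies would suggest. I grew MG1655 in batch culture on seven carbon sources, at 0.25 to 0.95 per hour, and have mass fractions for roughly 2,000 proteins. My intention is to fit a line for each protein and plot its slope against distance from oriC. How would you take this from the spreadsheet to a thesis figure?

A slope measured in one study contains the gene's general response to growth, its response to those particular media, and measurement error. The last two often flip its sign, and they can flatten or reverse a weak positional trend. Because they vary among studies, your biggest improvement will come from adding other laboratories' data.

1. Collect every wild-type, steady-state dataset whose growth rates span twofold or more. Include batch cultures and chemostats, plus ribosome profiling if synthesis is an acceptable proxy. Aim for dozens of conditions.

2. Map everything to one reference genome. Convert mass fractions to copy fractions by dividing by molecular weight and renormalizing.

3. Within each dataset, retain genes detected in at least half the conditions. Add a pseudocount near the smallest detected fraction, around 10⁻⁸. Repeat with zeros treated as missing, since they can drive a fit.

4. Regress ln(fraction) on 0.619μ, with growth rate μ per hour, using at least three conditions. Fit each dataset separately so that laboratory offsets cannot pose as growth effects. Keep each slope k and standard error SE.

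5. For genes found in most datasets, compute Σ(k/SE²)/Σ(1/SE²). Inspect the weights, because a short series can fit tightly by luck.

6. Plot that consensus against position x, from 0 at the origin to 1 at the terminus. Dosage alone predicts k = 0.5 − x. Also report sign agreement and the trend in each dataset.

7. Draw about 100 random subsets of conditions at each of several sizes, redo the consensus, and plot its correlation with position against subset size. If the curve has not leveled off, noise is probably still weakening your result.

These cutoffs and weights are working defaults, so vary them. State in the caption that the values average over environments, and that disagreement among sources may include real regulation.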